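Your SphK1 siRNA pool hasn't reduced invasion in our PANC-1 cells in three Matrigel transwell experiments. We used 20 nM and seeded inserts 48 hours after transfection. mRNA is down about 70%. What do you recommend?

I'd first check SphK1 protein and the serum in your assay. A 70% drop in mRNA can leave plenty of enzyme at 48 hours, and FBS supplies S1P that can bypass the knockdown.

1. Blot for SphK1 at 48, 72 and 96 hours, then time the assay to span the lowest level. If protein falls by less than about 80%, try reverse transfection at 30 to 50 nM with a matched non-targeting control, or transfect again on day two.
2. If FBS is your attractant, starve overnight in 0.1% fatty-acid-free BSA, seed in that medium, and compare normal with charcoal-stripped FBS below. Check that controls still invade well above no-attractant wells.
3. Include control cells with 100 nM to 1 µM PF-543 in both chambers. If this SphK1 inhibitor reduces invasion where the siRNA doesn't, knockdown is insufficient. If both work only in stripped serum, serum lipids were masking the effect.

Around 50,000 cells per 24-well insert for 24 hours is a reasonable start, as overloaded or overlong assays can hide differences.

If protein stays high despite good transfection, send us the lot number, blot and qPCR results so we can look into alternative duplexes. If protein is depleted and neither treatment works in stripped serum, try SPHK2 co-knockdown, but invasion in your cells may simply not depend on SphK1.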